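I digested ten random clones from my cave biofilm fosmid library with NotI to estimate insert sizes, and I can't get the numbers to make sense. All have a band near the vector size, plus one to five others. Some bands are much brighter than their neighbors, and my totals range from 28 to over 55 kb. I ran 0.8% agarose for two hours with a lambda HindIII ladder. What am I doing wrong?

Your digests are probably fine, and the trouble is the gel. A short 0.8% run barely separates fragments above about 15 to 20 kb, and your ladder stops at 23 kb, so larger sizes are guesses. A 25 kb band and a 40 kb band can look almost identical. Lambda packaging generally limits inserts to about 30 to 45 kb with an 8 kb vector, so totals above 55 kb are very unlikely to be real. Also check that you're leaving the vector band out of the sum.

Several insert bands are normal, because NotI cuts GC-rich DNA fairly often and cave biofilms can be rich in high-GC organisms. Staining follows mass, so larger fragments should be brighter. A band that outshines a larger neighbor is probably two fragments running together, and counting it once gives a low total.

The other possibility is partial digestion, which gives faint extra bands and inflates the total. To check, digest 300 to 500 ng of your worst clone with 10 units of NotI for two to three hours, and run it beside the original digest and uncut DNA. Bands that disappear were partials or uncut fosmid.

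For proper sizing, use a pulsed-field gel with 1% agarose in 0.5x TBE, at 6 V/cm and 14 °C, switching from 1 to 6 seconds for about 16 hours. Choose a marker covering roughly 5 to 100 kb.

Without that equipment, digest with BamHI or EcoRI so that most fragments fall within your ladder's range. Run 0.7% agarose overnight at 1 to 1.5 V/cm, add a 1 kb ladder, count doublets twice, and subtract the vector from the total. Heat the lambda ladder at 65 °C for five minutes and chill it first, since its 23 and 4.4 kb fragments stick together.

If you only need an average for library coverage, about 35 to 40 kb is a reasonable working assumption, and nanopore sequencing of a few clones would confirm it.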